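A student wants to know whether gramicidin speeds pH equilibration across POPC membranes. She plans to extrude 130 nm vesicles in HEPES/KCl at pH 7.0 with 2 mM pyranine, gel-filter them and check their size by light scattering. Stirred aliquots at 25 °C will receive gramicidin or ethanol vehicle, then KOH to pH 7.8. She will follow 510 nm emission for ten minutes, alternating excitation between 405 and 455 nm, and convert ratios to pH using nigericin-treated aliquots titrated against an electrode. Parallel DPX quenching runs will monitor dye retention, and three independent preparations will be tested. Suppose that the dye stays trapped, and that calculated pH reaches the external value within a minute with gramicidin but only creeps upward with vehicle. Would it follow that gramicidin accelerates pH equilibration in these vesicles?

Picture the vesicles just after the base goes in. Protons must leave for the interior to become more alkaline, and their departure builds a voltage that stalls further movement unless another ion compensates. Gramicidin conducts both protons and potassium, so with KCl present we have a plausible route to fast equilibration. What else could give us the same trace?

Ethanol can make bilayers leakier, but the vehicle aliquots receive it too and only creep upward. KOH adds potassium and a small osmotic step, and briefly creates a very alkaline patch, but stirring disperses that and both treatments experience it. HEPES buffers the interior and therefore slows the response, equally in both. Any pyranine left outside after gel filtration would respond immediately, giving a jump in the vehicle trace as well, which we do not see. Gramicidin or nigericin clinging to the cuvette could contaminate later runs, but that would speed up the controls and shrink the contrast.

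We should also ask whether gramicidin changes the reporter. Its tryptophans are not excited at 405 or 455 nm, and the retained dye argues against rupture. But could trapped pyranine behave differently from free dye? It faces a great deal of lipid in so small a space, so we cannot exclude some membrane interaction despite its charge. That could mislead someone who borrowed a calibration curve or an excited-state proton transfer rate from bulk water.

Here, she calibrates with nigericin-treated aliquots of the same vesicles against an electrode, so any effect of encapsulation is already built into the conversion from ratio to pH. It is also shared by both treatments. Excited-state events finish within nanoseconds and cannot create a delay lasting minutes, and the gramicidin trace settles at the external pH, just as real equilibration should.

Yes, it would follow that gramicidin accelerates pH equilibration in these vesicles, and she should go ahead as planned.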